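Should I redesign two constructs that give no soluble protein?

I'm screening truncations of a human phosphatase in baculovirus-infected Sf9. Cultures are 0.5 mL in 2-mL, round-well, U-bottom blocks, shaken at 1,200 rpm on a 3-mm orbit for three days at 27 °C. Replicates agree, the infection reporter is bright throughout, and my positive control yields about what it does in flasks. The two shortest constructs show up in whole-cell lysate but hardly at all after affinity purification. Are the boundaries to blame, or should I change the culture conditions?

Most people would first compare the soluble and insoluble fractions and then revisit the boundaries, and that is the right move here.

Culture conditions would be my first suspect if you were running those blocks at 800-1,000 rpm. On a 3-mm orbit, that can suspend healthy Sf9 while letting swollen, infected cells sink, so sound constructs give erratic yields. You are already at 1,200 rpm, with a plate and volume for which that speed is appropriate. Your consistent replicates and flask-like control fit with properly suspended cultures. Leave the shaker as it is and follow the protein.

1. Express the two short constructs again beside a longer one that purifies well. Harvest equal numbers of cells and lyse them in the same cold buffer with protease inhibitors.
2. Save some total lysate, then centrifuge the remainder at about 15,000 to 20,000 × g for 15 minutes at 4 °C.
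3. Remove the supernatant and resuspend the pellet in an equal volume, so that the lanes can be compared directly.
4. Apply the supernatant to your resin, keeping samples of the input, flow-through, wash and eluate.
5. Blot equivalent proportions of every fraction with an antibody against the tag.

If the short proteins are mainly in the pellet while the longer one is soluble, the cuts probably disrupt folding. Compare the endpoints with a known or predicted domain model, and extend them beyond any helix or strand that they interrupt. Try a few endpoints, since predictions are imprecise.

If they are soluble but appear in the flow-through, the tag may be inaccessible, so lengthen its linker or move it to the other end. If you see smaller fragments accumulating, try an earlier harvest and faster, colder handling.

Run the redesigned versions under your present culture conditions, with the same positive control on the plate.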